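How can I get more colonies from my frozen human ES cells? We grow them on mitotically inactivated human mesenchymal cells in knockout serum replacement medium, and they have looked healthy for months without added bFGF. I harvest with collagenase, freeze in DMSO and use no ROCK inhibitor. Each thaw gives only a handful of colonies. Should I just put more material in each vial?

Try freezing single cells first. Collagenase harvesting follows the rule that pluripotent cells must stay in clumps, but that rule depends on the culture system. On your feeders, dissociation can give more colonies per vial, perhaps because a well supplies far more cells than clumps and DMSO reaches them more evenly.

Rinse with PBS, add 1 ml of Accutase per well of a six-well plate and incubate at 37°C until the colonies disperse easily. Nine minutes is an unoptimized starting point. Pipette gently, add about 4 ml of medium, strain, count and spin for five minutes at about 200 × g. Freeze one well per vial as usual.

Thaw onto fresh mesenchymal feeders and resist adding bFGF, because it reduces recovery here.

The evidence is limited, so run your current harvest alongside. Plate each in triplicate, count undifferentiated alkaline phosphatase-positive colonies around day 12, and divide the mean by the fraction of a harvested well that each recovery well received. Check karyotype and pluripotency markers too, as single-cell handling can favor abnormal clones.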